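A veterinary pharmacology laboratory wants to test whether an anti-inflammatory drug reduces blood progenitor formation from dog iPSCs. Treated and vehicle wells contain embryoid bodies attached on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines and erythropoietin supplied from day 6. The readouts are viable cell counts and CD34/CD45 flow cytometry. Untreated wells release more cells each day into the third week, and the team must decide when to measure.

Each well's progenitor count reflects cells formed minus cells lost or matured. It equals N × f, where N is viable cells and f is the CD34+CD45+ fraction. Erythroid growth keeps raising N, but f peaks around days 6–7 and can approach zero by day 9. The product then collapses, so late measurements could make both groups look equally empty. Therefore, centre the assay on day 7 and calculate N × f daily on days 5–9 in both groups. This also checks the thinly documented window and helps distinguish delay from suppression.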